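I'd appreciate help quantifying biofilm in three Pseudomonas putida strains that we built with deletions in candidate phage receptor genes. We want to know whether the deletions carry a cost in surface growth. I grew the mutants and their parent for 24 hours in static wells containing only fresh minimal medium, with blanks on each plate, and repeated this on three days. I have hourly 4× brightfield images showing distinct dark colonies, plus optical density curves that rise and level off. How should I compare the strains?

Most people would start by thresholding the images and summing the signal darker than background, and that is the right choice here.

It becomes unreliable when a culture undergoes substantial phage lysis. Matrix-deficient cells can then form large aggregates that pass for biofilm, and one needs an infected matrix-null strain to work out what to exclude. Your wells contained only cells and fresh medium, and the growth curves show no collapse. That source of false signal is absent, so you can proceed with the data you have.

1. Confirm that illumination and exposure were consistent. Crop away the well walls, and flag frames with bubbles or poor focus.
2. Correct uneven illumination using the blanks, invert the images, and subtract each frame's background so that suspended cells contribute as little as possible.
3. Apply a light Gaussian blur and choose one threshold above the background noise. Keep it fixed across strains, then median-filter the masks to remove isolated pixels.
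4. Overlay the masks on early, middle, and late frames from every strain. Make sure they capture both faint young colonies and large merged ones. An upper size limit would only risk discarding real growth.
5. Sum the corrected, inverted intensity inside each mask, and plot that biomass estimate against time.
6. Choose a common endpoint, average replicate wells within each day, and compare each mutant with the parent from the same day. Treat the three days as your independent replicates, and report the differences with their uncertainty.
7. Read those differences alongside the optical density curves. A strain that grows slowly overall may accumulate less biofilm without having a specific defect in surface growth.

If a mutant grows normally but consistently gives less colony signal, you can report reduced biofilm accumulation under these conditions.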